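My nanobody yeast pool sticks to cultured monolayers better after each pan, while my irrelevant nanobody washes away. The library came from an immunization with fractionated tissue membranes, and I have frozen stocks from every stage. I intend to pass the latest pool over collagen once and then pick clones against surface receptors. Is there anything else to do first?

Tissue membranes and cultured monolayers both contain extracellular matrix, so rising recovery can come mostly from matrix binders. An irrelevant nanobody washes away either way, and collagen represents few of the antigens involved.

Return to your stock from before panning. Remove the cells from extra target cultures without enzymes, and deplete on the remaining matrix before the first pan and every later one, carrying only unbound yeast forward. Count output over input on matrix and on cells. Pick clones once cell recovery far exceeds both matrix and control recovery. If matrix binding starts at background, skip depletion.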